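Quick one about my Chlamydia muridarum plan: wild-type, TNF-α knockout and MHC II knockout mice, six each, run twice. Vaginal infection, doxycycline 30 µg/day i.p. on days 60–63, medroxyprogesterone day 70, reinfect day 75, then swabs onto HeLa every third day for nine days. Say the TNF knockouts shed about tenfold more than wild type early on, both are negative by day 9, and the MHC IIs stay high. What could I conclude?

Inclusions on HeLa cells register viable chlamydiae, whichever inoculation they came from, so survivors of the first infection could be counted. The doxycycline course is short and light, roughly 1.5 mg/kg daily. However, wild-type and TNF-α-deficient mice normally clear genital infection within about five weeks unaided. Leftover organisms, including any from the gut, would have to rival shedding from a fresh challenge to produce a tenfold gap, which is unlikely in mice that are negative nine days later.

Carryover is more credible in MHC II knockouts, which probably will still be infected at day 60. Yet high shedding from either source means that they cannot control the organism. A swab just before rechallenge would establish whether it can be called purely reinfection.

The early gap might also reflect innate TNF-α activity rather than impaired memory. That affects the mechanism claimed, but not the clearance result: without acquired protection, mice would still be shedding heavily on day 9, as primary infections do.

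The supported conclusion is that TNF-α helps limit early shedding after rechallenge but is dispensable for rapid clearance, whereas control requires MHC II, most plausibly through CD4 T cells and the antibody responses they support. Attributing the early effect specifically to memory would need a comparison with previously uninfected mice of both genotypes.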